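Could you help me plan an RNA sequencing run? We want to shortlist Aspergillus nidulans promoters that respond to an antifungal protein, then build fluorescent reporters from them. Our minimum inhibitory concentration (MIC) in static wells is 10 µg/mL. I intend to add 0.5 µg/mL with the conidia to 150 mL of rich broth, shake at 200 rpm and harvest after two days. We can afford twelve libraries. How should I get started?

Settle the exposure first, because your dose could leave no mycelium to sequence. Shaken cultures dosed at inoculation can fail near a sixtieth of the static MIC, however generous the broth or inoculum. For rapid reporters, grow the mycelium first, then try 2.5 µg/mL for one to three hours. For sustained exposure, which can regulate the same genes oppositely, pilot your exact flask setup with an untreated control and twofold dilutions from about 0.6 to 0.01 µg/mL. Pick a dose giving consistently reduced but sufficient biomass. Evidence across fungi is thin, so trust your own weights.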